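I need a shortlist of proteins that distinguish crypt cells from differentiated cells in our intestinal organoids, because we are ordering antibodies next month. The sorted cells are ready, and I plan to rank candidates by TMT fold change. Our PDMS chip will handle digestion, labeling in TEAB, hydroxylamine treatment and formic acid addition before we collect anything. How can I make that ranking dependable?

Your ranking depends on recovering every sample, so fix the quench first. Hydroxylamine and subsequent formic acid can produce darkening and bubbles in PDMS, and displaced liquid could distort your fold changes.

Keep the TEAB, but stop labeling with one volume of 200 mM Tris, pH 8, per three volumes of reaction. Give it an hour on a shaker, then bring formic acid to 5%.

The effect on peptide recovery is unmeasured. Verify that a mock run leaves clear chambers, then process the organoid cells and rank proteins across biological replicates.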